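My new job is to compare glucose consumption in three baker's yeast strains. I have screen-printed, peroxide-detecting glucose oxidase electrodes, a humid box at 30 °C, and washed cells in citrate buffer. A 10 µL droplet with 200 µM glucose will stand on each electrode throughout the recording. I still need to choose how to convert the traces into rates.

The droplet is never replaced, and the sensor works at one remove from the thing I want. In any such arrangement the signal follows a pool of intermediate, filled by one process and drained by another. If drainage is slow, the pool stays full after supply has fallen.

My pool is hydrogen peroxide. Its persistence can hide glucose depletion in spheroid drops, and here it might make all three strains look sluggish. I don't know that it will, as these electrodes are different and yeast has catalase.

First, then, I'll record with an enzyme-free coated electrode sharing each droplet, and include yeast-free droplets. Little enzyme-free current, plus accurate blanks after evaporation correction, would let me use a standard curve.

Failing that, peroxide gets its own equation. I'll measure its clearance without glucose, record long enough to resolve two exponentials, and fit the evaporation-corrected current. Clearance identifies one exponent, and the other, less the enzyme's share, estimates the yeast's uptake constant. Because this model ignores peroxide removal by cells, which could differ between strains, I'll check the ranking by assaying glucose in harvested droplets.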